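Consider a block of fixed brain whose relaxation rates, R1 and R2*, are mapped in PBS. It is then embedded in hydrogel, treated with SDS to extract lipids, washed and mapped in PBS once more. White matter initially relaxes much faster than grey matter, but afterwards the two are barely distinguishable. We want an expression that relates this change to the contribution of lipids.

Suppose each rate exceeds that of the medium in proportion to the concentration of tissue material. Then R = R(medium) + a/v, where v is volume relative to baseline and a is the excess rate the remaining material would produce at its original volume.

If both tissues expand equally, their contrast is C = [a(white) − a(grey)]/v. Clearing reduces a, but also raises v to as much as about three, and PBS does not restore it. A true 30% residual can therefore appear as 10%, exaggerating the role of lipids.

To bring v near one, equilibrate the block in 47.5% 2,2′-thiodiethanol (TDE), verify both tissue volumes and rescan, including a vial of medium in every session. Report 1 − C(after)/C(baseline) for both PBS and TDE.

Rearranging gives an unvalidated check: calculate a = v[R − R(medium)] for each tissue and subtract grey from white. Agreement between the corrected media supports dilution, while disagreement suggests solvent effects or a poor model. Neither estimate isolates lipids, since TDE alters relaxation and clearing can remove iron.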